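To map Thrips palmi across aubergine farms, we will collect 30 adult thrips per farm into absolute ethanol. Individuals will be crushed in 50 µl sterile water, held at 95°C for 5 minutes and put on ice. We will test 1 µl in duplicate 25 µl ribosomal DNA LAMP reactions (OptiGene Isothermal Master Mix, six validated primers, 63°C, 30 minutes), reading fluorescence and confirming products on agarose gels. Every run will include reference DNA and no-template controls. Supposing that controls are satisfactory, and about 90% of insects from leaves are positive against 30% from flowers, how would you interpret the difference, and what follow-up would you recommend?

The first thing I would ask is whether a crude lysate could fail more often for insects from flowers, since your reference DNA doesn't test extraction. Flower thrips carry pollen and plant phenolics, and nothing in your preparation removes them. To turn 90% into 30%, though, these would have to silence two thirds of true positives. Each reaction receives only a fiftieth of a tiny insect already rinsed in ethanol, and LAMP is fairly tolerant of crude material. Poor template release is also unlikely, because ribosomal DNA is multicopy and the same crushing and heating works well on your leaf insects.

Ethanol carried over on the specimen could inhibit the polymerase, but even a whole microlitre in the lysate would give only about 0.08% in the reaction, equally for both groups. The shared ethanol could also move traces of DNA between insects. That would tend to produce occasional late positives and blur the contrast, so just keep leaf and flower catches in separate tubes.

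I would therefore read the difference as real variation in species composition. On aubergine, T. palmi feeds mainly on foliage, while flowers attract other thrips, such as Frankliniella and other Thrips species, which your primers should not amplify. These percentages are the share of sampled adults that are T. palmi, so they don't measure its density on either tissue.

For follow-up, sequence COI from a selection of negative flower lysates and a few positives, and have some intact flower specimens identified morphologically. I expect most negatives to be other species. Spiking a few negative lysates with a little reference DNA would cheaply confirm that they support amplification. For the map, sample leaves consistently, report flowers separately and add counts per leaf, since otherwise a farm's apparent infestation will depend on where its 30 insects were picked.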